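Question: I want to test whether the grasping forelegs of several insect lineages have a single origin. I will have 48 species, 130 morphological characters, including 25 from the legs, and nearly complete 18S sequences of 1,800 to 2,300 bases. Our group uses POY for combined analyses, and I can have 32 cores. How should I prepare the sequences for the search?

Best answer: Your test needs one source of evidence to be able to contradict another, yet POY can decide how to read the first while fitting both. When observations can be rearranged to improve a shared score, some of their disagreement gets absorbed in the rearranging.

Suppose the leg characters unite all the graspers, while 18S favors separate origins. With whole fragments unaligned, the program can move nucleotides until a single grasping clade costs little. Convergence could then pass for common ancestry, with hardly any sign that the gene objected. Equal costs do not prevent this.

So settle homology from RNA structure wherever you can before the legs enter the analysis. Align to insect secondary-structure templates, first within groups and then across them, confirming stems by compensatory substitutions. Load the confident regions with the prealigned option, using equal costs and gaps as a fifth state. Submit each ambiguous region as a separate unaligned fragment, joining a variable stem tip to its terminal loop. Never put insertions from different helices in one fragment.

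Now search with morphology at weight one, and also run the fixed sites alone. Morphology can still influence the loops, so that second tree is your independent view of whether the graspers belong together.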